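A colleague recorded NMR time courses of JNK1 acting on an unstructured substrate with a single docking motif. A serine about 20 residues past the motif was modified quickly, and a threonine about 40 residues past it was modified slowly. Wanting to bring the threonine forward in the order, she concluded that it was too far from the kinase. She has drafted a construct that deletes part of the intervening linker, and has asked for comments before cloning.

The deletion is unlikely to deliver what she wants. Tethering makes proximity a natural explanation, but her sites differ in chemistry as well as location. JNK1 prefers serine to threonine and is sensitive to the neighbouring residues, whereas spacing has little influence from about 13 to 43 residues downstream. A threonine brought closer should remain slow.

I recommend redesigning the sites themselves. She should leave both where they are, retain the proline after each, and make their flanks identical or similarly efficient. The site meant to lead gets serine, and the site meant to follow gets threonine. A companion construct with just those residues exchanged should give the opposite order. The flanks need real attention, because they can override the acceptor preference. If the order refuses to flip, she should equalise them further or transplant the whole fast segment, acceptor and flanks together, to the other position.

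She should also resist moving the competing site ahead of the motif. Orientation is where position does count: upstream sites are strongly suppressed and may never fill, probably because the chain has to double back.

For the measurement, single alanine mutants will identify the peaks. Each occupancy curve should be fitted to p(t) = 1 − exp(−kt) and followed towards completion, allowing about 3/k_slow for 95%. She should report r = k_fast/k_slow for both constructs. With the leading site at 90%, the trailing site sits at 1 − 0.1^(1/r), so a twofold ratio leaves it already 68% modified, while a tenfold ratio holds it to 21%.

Absence of lags, together with unchanged rates in the alanine mutants, would support independent sites. The order is then statistical, and only r/(1 + r) of molecules take the fast site first.

This advice draws mainly on one scaffold with few replicates, and not all labs agree. The predicted reversal needs testing, and her deletion would make a useful control for whether distance matters here.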